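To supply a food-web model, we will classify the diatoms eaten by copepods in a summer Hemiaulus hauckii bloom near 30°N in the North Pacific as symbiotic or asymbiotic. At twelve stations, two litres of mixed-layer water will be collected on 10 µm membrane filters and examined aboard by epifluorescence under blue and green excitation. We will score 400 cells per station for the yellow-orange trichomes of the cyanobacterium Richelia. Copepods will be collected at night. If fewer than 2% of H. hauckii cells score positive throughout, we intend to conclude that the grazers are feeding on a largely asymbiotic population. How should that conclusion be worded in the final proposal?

The chain of inference runs from a diatom in the water to a cell on a filter, then to a fluorescence score, and finally to a copepod's meal. Two litres from a bloom should supply ample cells, and a 10 µm membrane retains Hemiaulus chains. Free trichomes may pass through, but symbionts inside intact hosts stay with them, and breakage is unlikely to empty nearly every cell. Counting error is also small, since 400 cells at twelve stations easily distinguish rare from common, even with clustering along chains.

On the filter, however, a symbiont is counted only if its pigments shine. Richelia in Hemiaulus is small, lies among the host's chloroplasts and is very difficult to see in transmitted light. Its yellow-orange signal depends on phycoerythrin, which can vary with light history and physiological state and can fade during handling. A weakly pigmented trichome and an absent one therefore receive the same score. Using two excitation bands does not resolve this, and neither does adding stations that share the same conditions.

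The setting makes that ambiguity important. Summer surface water here is poor in nitrogen, and nitrogen fixation by the symbiont is the usual explanation for H. hauckii blooming at all. Near-total absence would be surprising enough that failed detection is a serious rival explanation. The symbiont's nifH gene offers evidence independent of pigment.

At the grazing step, night-caught copepods may have fed deeper or selectively. Yet if symbiotic cells really were below 2%, a roughly fiftyfold preference would be needed to make them half the Hemiaulus eaten. The larger risk is thus in the label itself.

Write: "Fewer than 2% positive cells will indicate that fluorescent Richelia were rarely detected. The H. hauckii available to grazers will be classed as largely asymbiotic only if quantitative PCR for Hemiaulus-associated Richelia nifH, on parallel filters and normalised to host counts, also shows symbionts to be rare." Missed symbionts are an unproven but substantial risk, too large for microscopy alone to support the conclusion.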